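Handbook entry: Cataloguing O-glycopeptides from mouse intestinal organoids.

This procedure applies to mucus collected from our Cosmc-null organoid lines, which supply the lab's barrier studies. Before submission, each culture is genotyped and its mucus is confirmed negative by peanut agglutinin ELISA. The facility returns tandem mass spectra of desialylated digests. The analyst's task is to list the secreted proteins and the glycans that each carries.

These spectra reflect glycans built without the Cosmc chaperone but with the synthase gene intact, so minor core 1 may accompany Tn.

1. Set both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable serine/threonine modifications, because searching Tn alone misses core 1 that escaped the ELISA.
2. Check each culture for precursors 162.0528 Da above all-Tn forms and fragments at m/z 366.140, because not every lab finds residual core 1.
3. When an experiment requires its absence, delete C1galt1 and verify the mucus, because that removes the enzyme itself.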